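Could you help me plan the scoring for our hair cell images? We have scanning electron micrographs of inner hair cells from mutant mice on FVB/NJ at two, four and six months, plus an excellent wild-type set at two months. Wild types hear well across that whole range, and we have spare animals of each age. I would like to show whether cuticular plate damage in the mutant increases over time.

Most people would take the excellent two-month set as normal and count every departure from it. That could produce a rising damage curve from age alone. Wild-type FVB/NJ plates can be enlarged and knobbed at about four months and spread over supporting cells at six, all while hearing stays good.

Your priority is therefore to collect four- and six-month wild types. The age effect has been described in just one colony, and these animals will reveal its extent in yours. Match cochlear position and viewing angle, record apical area and knob presence separately, and write criteria for each age. If many older controls fail those criteria, revise them.

Next, take ambiguous groups to transmission electron microscopy, using radial sections, since surface pictures may not separate the genotypes. A normal plate remains evenly dense even where it overhangs. A damaged one may have gaps or sit at the cell border, with the apex protruding into the scala media.

Finally, calculate affected cells divided by cells examined, keeping plates and bundles separate, and compare genotypes within each age.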